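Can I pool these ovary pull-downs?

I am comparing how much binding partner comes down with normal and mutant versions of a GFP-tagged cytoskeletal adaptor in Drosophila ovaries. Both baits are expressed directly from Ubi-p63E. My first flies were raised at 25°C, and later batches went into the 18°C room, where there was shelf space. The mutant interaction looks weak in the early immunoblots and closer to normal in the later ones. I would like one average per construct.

Keep the two sets apart for now, because the later ovaries may contain more bait. Higher concentration can drive a weakened interaction toward normal, and averaging would blur that.

People used to GAL4/UAS expect cooling to lower expression, but direct Ubi-p63E expression can go the other way. Co-expressed MSL1 and MSL2 at 86Fb are more plentiful at 18°C than at 25°C. Whether your adaptor behaves similarly is unknown, so test it:

1. Raise several independent batches of each genotype at both temperatures, and dissect females of comparable maturity.
2. Blot ovary inputs for bait and partner, alongside nontransgenic ovaries and serial twofold dilutions.
3. Compute R = (bait/loading control at 18°C) / (bait/loading control at 25°C). An increase is supported when the confidence interval for log R lies above zero.

Above all, compare mutant and normal pull-downs only between flies with the same rearing temperature and transgene copy number. A reproducible defect at 25°C still counts even if it fades in the cold. If R comes out near one, look elsewhere for the batch difference.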